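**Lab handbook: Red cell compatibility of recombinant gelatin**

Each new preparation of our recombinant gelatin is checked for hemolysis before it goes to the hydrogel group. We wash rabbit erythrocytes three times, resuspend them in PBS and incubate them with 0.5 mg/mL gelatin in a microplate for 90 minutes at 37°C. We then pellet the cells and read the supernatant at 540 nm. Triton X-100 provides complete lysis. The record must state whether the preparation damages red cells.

Set 0% lysis with bovine serum albumin (BSA) in the gelatin's buffer.

1. Match BSA to the gelatin by molarity, and also by mass if their sizes differ greatly. Washed cells can lyse in plain PBS, while added protein can protect them.
2. Calculate percent hemolysis from absorbances as 100 × (A_gelatin − A_BSA) / (A_Triton − A_BSA). Subtracting PBS could remove background that the gelatin wells never had.
3. Report PBS wells separately. Never pass a preparation just because it equals PBS, since protection can conceal damage.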